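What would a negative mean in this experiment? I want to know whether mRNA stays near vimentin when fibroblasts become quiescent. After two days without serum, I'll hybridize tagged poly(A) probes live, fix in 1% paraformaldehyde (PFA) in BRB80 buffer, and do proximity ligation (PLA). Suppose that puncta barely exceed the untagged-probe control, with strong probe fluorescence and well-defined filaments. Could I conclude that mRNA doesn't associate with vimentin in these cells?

**Best answer:** You would be using two successful stains to vouch for a third, more demanding measurement. Seeing both partners proves that they survived preparation. It doesn't prove that the preparation lets their proximity be reported, and any loss at that stage looks just like biological absence.

Your fixative can cause such a loss. PFA yields less mRNA–vimentin PLA signal than methanol, in BRB80 as well as PBS, while the stains look comparable. It may be that crosslinking conceals epitopes or slows the reaction, but the mechanism hasn't been shown. A reduced yet real association could thus be reported as none.

Before claiming absence, fix for vimentin, which live hybridization leaves you free to do. Give sister coverslips 10 minutes of methanol and 2 minutes of acetone, conventionally at −20 °C, which raises PLA signal without detectably costing probe signal. Include serum-fed cells as a positive reference and untagged probes under each fixation, and compare puncta per probe volume. Specific puncta appearing after methanol would implicate the PFA protocol. If starved cells stay at background while fed cells give a clear PLA signal, you can report no detectable association in quiescence.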